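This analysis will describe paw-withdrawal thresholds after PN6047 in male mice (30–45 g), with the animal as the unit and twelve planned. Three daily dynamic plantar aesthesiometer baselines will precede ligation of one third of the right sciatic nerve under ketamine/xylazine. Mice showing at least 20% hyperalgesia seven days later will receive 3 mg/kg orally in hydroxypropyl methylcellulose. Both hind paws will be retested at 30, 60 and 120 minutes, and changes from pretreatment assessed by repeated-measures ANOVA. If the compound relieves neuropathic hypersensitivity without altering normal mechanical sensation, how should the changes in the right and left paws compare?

I picture the mouse a week after surgery. The anaesthetic is long gone, and its right paw, served by a partly ligated nerve, withdraws at a lower force than its left. It is picked up, dosed by mouth and returned to the mesh, where it explores, grooms and settles. Its neuropathy will remain throughout the next two hours.

Could the dosing itself raise its thresholds? Brief restraint can produce stress analgesia, but that generally fades over minutes to tens of minutes, and a small volume of hydroxypropyl methylcellulose is essentially inert. To mimic the drug, handling would have to produce a substantial rise, confined to the injured paw and lasting an hour or two. I would expect at most a small, early effect, probably in both paws. A vehicle group would be needed to measure that contribution, but it doesn't alter the prediction.

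I also wonder whether the left paw is really normal, since the mouse shifts weight onto it and nerve injury sometimes causes mirror sensitivity. Such changes are usually much smaller than those on the injured side, and the presurgical baselines will reveal them.

I therefore expect the right paw's threshold to rise towards its presurgical value while the left stays near its pretreatment value, narrowing the gap. The right-paw change should clearly exceed the left, tested as a paw-by-time interaction with both factors repeated within each mouse. A rise above baseline in both paws would instead suggest general antinociception, sedation or motor impairment.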